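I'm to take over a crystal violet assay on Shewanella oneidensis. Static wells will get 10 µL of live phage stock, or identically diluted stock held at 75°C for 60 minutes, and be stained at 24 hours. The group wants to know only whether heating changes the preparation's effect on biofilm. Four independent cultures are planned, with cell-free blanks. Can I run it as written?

An inactivated material on one side of a comparison makes me pause, since anything taken for passive will skew the answer if it responds too. Dextran does this in worm embryos, collecting at the division spindle and masking the enrichment of proteins measured against it.

Heated phage stock can likewise add biofilm, for unknown reasons, hiding stimulation and magnifying removal. Labs differ on this, so anyone using it to represent untreated cells should check it against plain medium.

But the error requires that it represent untreated cells, and here it doesn't. Our question is what heating changes, so the two stocks are exactly the treatments of interest. Any biofilm-promoting activity gained on heating belongs in the answer.

I'll run the plan unchanged, compare blank-corrected live and heated means within each culture, and report the difference as the effect of heating the stock.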